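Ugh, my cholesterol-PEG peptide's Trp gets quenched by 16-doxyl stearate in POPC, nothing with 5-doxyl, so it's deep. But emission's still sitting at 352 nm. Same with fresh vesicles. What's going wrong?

I'd doubt the deep assignment. Emission at 352 nm suggests a water-exposed Trp, whereas a buried one usually emits around 320 to 335 nm and is quenched somewhat by 5-doxyl too. Quenching by 16-doxyl alone gives no depth. The cholesterol can insert while PEG leaves the peptide in water.

I'd consider these causes, in order:

1. The 16-doxyl stearate is reaching Trp outside the bilayer core, probably because its mobile chain bends up to the surface (snorkelling). The free fatty acid can also bind peptide aggregates. Doxyl-PCs at around 10 mol% reduce transfer to aggregates, though their chains still bend.
2. Much of the conjugate remains in its own micelles, which dominate the spectrum. Lower the peptide to about 1 µM and titrate in lipid, or incorporate it into the lipid film. Anchoring can leave emission unchanged, or even shift it red as cholesterol stops shielding the Trp.
3. The 5-doxyl stock is degraded or too dilute, which fresh vesicles wouldn't fix. Compare both stocks and their incorporation by EPR, or replace it.

The quickest check is to add each probe to the conjugate without vesicles, alongside a solvent control. If the same pattern appears, suspect binding to aggregates.

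To locate the Trp, titrate acrylamide from 0 to 0.2 M with and without vesicles, exciting at 295 nm and correcting for dilution and inner filtering. Burial should sharply reduce the Stern-Volmer slope. Include untagged peptide, since modest drops can occur without binding. Unbound peptide also looks exposed, so confirm binding by flotation or with di-8-ANEPPS-labelled vesicles. If it binds and keeps most of its slope, report it as anchored with its Trp exposed, depth undetermined.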